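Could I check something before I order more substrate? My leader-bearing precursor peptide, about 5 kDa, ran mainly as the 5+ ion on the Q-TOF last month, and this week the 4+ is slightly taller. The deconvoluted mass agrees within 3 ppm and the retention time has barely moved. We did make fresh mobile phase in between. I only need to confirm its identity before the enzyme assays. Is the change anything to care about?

No, that's nothing to worry about. A mass within 3 ppm and essentially the same retention time confirm its identity for your purposes, so go ahead and order.

Charge distributions shift with small changes in acid concentration, solvent composition and source conditions, and your fresh mobile phase is the likeliest explanation. For the assays, sum the same charge states for substrate and product, or use the deconvoluted spectrum, so that this drift doesn't skew your apparent conversion.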